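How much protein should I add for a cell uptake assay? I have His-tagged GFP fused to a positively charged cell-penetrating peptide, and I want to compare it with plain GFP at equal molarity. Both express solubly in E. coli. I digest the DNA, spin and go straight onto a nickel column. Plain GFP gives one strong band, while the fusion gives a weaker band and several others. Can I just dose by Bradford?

Eluates like yours arise when a cationic fusion slips through the column, perhaps with its tag hidden, leaving mostly host proteins for Bradford to count. Digesting DNA and hurrying may not prevent this. Repurify first. Bring the lysate to 0.2% N-lauroylsarcosine (sarkosyl) before spinning, and mix gently at room temperature for 15–18 hours. Keep 0.2% in the imidazole elution buffer, then dialyze it out thoroughly. Capture and purity can improve greatly, with GFP still folded. Evidence covers few proteins, so blot your flow-through and verify brightness. Then dose by total protein times fractional purity.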